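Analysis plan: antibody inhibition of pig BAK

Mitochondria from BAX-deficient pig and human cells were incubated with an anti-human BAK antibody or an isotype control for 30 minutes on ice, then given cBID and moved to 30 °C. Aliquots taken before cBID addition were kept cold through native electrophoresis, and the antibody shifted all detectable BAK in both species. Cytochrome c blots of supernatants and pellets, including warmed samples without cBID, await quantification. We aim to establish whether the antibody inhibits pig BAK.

The usual analysis compares release with antibody against release with the isotype control, which can mislead if an ortholog binds too slowly on ice. Unbound BAK is then activated before the antibody reaches it, and a fair test requires pre-incubation at assay temperature. Here, however, pig BAK was fully shifted in the cold before cBID was added. Binding was already complete, so we will analyze the existing samples without a warm repeat.

1. We will calculate fractional release as supernatant signal divided by the sum of supernatant and pellet signals, correcting for the proportions loaded.
2. We will confirm that release is low without cBID and that the antibody protects the human mitochondria.
3. After subtracting the matching background without cBID, we will calculate inhibition for each preparation as 1 − (release with antibody/release with isotype control).

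Reduced release will be reported as inhibition of pig BAK after pre-incubation on ice. Unchanged release will be reported as binding without detectable inhibition at the antibody and cBID concentrations used.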